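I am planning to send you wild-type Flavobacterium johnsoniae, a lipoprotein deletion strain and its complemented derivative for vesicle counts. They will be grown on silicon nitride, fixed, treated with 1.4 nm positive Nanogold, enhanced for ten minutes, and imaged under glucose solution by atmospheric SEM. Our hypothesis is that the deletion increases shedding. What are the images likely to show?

The usual fear with SEM is that drying will collapse delicate structures, but your samples stay in liquid. More relevant is that one level of labelling has to serve objects of very unequal size. What carries a strong target over the detection threshold may leave a weak one beneath it. Cultured neurons offer an analogy: stripes of guidance protein strong enough to repel one population seem to do nothing to another, which responds when the dose is raised.

Here the cells and filaments will clear the threshold, while the vesicles will be indistinct, probably because each takes up so little gold. Expect three convincing, similar sets of images, which could lead you to reject a correct hypothesis.

Vesicle counting needs a membrane counterstain after the Nanogold, and we can't assume that extra gold would substitute. With your agreement, we will add 2% osmium tetroxide with 1.5% ferricyanide, 1% thiocarbohydrazide, a second 2% osmium bath, 2% uranyl acetate overnight at 4 °C, and 0.4% lead citrate. Allow two days, and send purified vesicles or a known overproducer so that we can verify detection.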